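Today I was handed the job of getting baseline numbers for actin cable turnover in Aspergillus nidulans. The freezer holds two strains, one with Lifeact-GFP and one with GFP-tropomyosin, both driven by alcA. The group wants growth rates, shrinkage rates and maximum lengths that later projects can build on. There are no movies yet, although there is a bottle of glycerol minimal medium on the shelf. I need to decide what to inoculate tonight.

My first impulse is to use that bottle for both, since glycerol only derepresses alcA. But the same promoter setting needn't suit two proteins. It gives about native levels of tropomyosin, whereas it gives enough Lifeact to stabilize the cables. My baseline would be some six times too slow, with cables three times too long, and normal colony growth would hide the problem.

So I need to get below glycerol expression. **I'll put the Lifeact strain in minimal medium with 2% threonine and 0.01% glucose.** The trace of repressor holds the induced promoter low enough for most of the dynamics to return while leaving something to see.

I can't be casual about that trace. Ten times as much would all but extinguish the signal, and none would give me bulging, overbranched hyphae with stable meshes. I'll bracket 0.01% in the chambers I intend to use and settle on the weakest signal I can track. The fungus eats glucose, so every run gets the same spore number, volume and incubation time.

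After a night at 28°C, I'll film in the growth medium, with 100–200 ms between frames and 30–60 s per movie. I'll use only cables that stay in focus. Each rate is length change over time, worked out separately for growing and shrinking phases, and maximum length is taken just before disassembly.

I'm hoping for ordinary tips with 2–5 µm cables changing at around 0.4–0.6 µm/s. Tangles or speeds near 0.1 µm/s would tell me to add slightly more glucose.

This recipe is only lightly tested and may leave some stabilization, so the tropomyosin strain will be my check. It does get 2% glycerol, since its cables wouldn't show clearly in the mixture. I won't combine the markers in one strain, because both would then report cables altered by Lifeact.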